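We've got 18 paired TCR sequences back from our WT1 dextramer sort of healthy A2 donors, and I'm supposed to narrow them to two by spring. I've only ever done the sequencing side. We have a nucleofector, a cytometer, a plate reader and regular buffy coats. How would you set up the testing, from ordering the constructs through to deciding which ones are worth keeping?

I'd screen all 18 by mRNA electroporation into primary CD8s. Order each as a codon-optimized beta-P2A-alpha construct in a T7 vector, with cysteine-modified mouse constant regions for better pairing and easy staining. Include a published WT1 TCR against the same epitope as your benchmark.

Nucleofect activated CD8s with 1 to 2 µg mRNA per million cells. Next day, stain for mouse TCRβ and dextramer, then titrate peptide on T2 cells (10 µM to 1 pM), reading overnight CD137 or IFN-γ.

Take the best five into luciferase killing assays in three donors, using A2-positive, WT1-positive lines and controls lacking either. Source these now, as recognizing naturally processed WT1 is where most candidates fail. Choose unrelated lines with high and moderate WT1, since any single line may present too little peptide. If even the benchmark fails, try raising WT1 expression and changing lines before rejecting candidates.

Keep the two that kill best at natural WT1 levels, pass alanine scanning with follow-up of similar human peptides, and spare healthy A2-positive cells.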